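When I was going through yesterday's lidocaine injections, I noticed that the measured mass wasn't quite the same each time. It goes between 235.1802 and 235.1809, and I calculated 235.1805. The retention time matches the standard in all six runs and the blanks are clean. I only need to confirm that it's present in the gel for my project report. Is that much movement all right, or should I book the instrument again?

That much movement is fine, and you don't need to book the instrument again. Your calculated 235.1805 is correct for protonated lidocaine, and your readings run from 1.3 ppm below it to 1.7 ppm above. That is normal scatter between injections and comfortably inside the usual 5 ppm limit. Together with the matching retention times and clean blanks, it is enough to confirm lidocaine for your project.

For the report, you could write: "Lidocaine was confirmed in the gel by accurate mass ([M+H]+ calculated m/z 235.1805, observed 235.1802 to 235.1809, within 2 ppm, n = 6) and by retention time agreement with a reference standard. It was not detected in the blanks."

A figure showing the extracted ion chromatograms of the gel, standard and blank on the same time axis would support that nicely.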